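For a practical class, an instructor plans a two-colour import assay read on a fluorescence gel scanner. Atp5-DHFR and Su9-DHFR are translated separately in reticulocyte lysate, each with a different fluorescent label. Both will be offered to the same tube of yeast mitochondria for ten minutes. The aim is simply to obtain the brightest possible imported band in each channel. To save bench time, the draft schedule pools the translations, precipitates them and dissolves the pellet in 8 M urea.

Question 1. Will one shared preparation serve both proteins?

Probably not. Atp5 has a weak presequence, and its fusion can benefit from denaturation. Su9 has a strong one, and the same treatment can reduce its import. The likely reason is that targeting factors from the lysate are stripped away, although this mechanism is less certain for Su9 than for Oxa1.

Question 2. How should the schedule change?

Keep Su9-DHFR in undiluted, untreated lysate, and consider urea for Atp5-DHFR alone. Prewarm the mitochondria for ten minutes at 30°C with 2 mM ATP and 2 mM NADH. Add each precursor directly from its own tube and mix promptly. The bands will then reflect different preparations, so they cannot rank the presequences.

Question 3. How can the instructor confirm the choice?

Labels and co-import could alter the outcome, so she should try equal treated and untreated portions of each translation under class conditions. After proteinase K digestion, she should subtract controls lacking membrane potential and select the preparation with more mature signal in each channel.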